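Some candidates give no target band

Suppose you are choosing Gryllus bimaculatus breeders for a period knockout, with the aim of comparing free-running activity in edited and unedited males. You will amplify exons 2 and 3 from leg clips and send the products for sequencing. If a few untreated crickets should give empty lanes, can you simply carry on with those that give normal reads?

An empty lane arises when the reaction fails or when the animal lacks the sequence being amplified. The latter occurs in one white-eyed colony, which harbors a natural period null deletion. Its wider distribution is uncertain. Dropping the blanks would leave heterozygotes behind, since their intact chromosome should give a normal read.

For empty lanes, rerun exons 2 and 3 with the retained exon 1, an unlinked amplicon and known wild-type DNA. If either control fails, redo the extraction or PCR. If only exons 2 and 3 fail, isolate the cricket, then confirm with amplicons along the gene and head cDNA sequence spanning exons 1 to 16.

The normal reads matter more. Unless an uninjected animal shows two target alleles or has fully verified parents, measure exon 2 by replicate qPCR against a single-copy autosomal locus. Normalize to an uninjected cricket with a heterozygous exon 2 SNP, and validate the assay yourself, as its reliability here is undetermined. Repeat unclear values, and exclude animals near 0.5 or zero if exon 3 agrees.

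The first remedy to try is drawing founders, mates and controls solely from animals near 1. Retest their offspring and any apparently homozygous edits.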